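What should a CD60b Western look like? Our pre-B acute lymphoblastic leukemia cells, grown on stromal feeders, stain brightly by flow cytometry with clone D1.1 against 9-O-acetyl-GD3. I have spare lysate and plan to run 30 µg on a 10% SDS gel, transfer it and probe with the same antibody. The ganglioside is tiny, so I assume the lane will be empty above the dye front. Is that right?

Expect numerous bands, including ones near 100 and 75 kDa. D1.1 recognizes a glycan, proteins can carry similar sugars, and their 9-O-acetyl sialic acid can survive SDS-PAGE and transfer. The 100 kDa band is attributed to sialylated nucleolin. Your flow signal therefore cannot be credited entirely to ganglioside.

To investigate, lyse in 1% Triton X-100 at pH 7.4. Probe neighboring strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid. Enrich on Cancer antennarius lectin in 50 mM calcium chloride, elute with 200 mM citrate, and blot input, flow-through and eluate. Many reactive proteins stay unbound, so do not call them all O-acetylated. Digesting the eluate with sialidase should remove the 100 kDa band and shift nucleolin to about 75 kDa, where an antibody-reactive doublet persists.

This pattern comes mainly from one line, and the nucleolin assignment is indirect for D1.1, so immunoprecipitate nucleolin and blot it with your clone. Confirm the ganglioside separately by thin-layer immuno-overlay of lipids extracted without alkali.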